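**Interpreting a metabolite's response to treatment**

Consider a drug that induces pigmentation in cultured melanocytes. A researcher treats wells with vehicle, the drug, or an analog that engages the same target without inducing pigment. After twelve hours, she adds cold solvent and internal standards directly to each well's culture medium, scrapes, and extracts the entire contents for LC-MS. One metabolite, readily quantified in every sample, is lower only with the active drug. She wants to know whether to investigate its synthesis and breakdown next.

The usual approach is to read a decrease as reduced production or increased consumption. Its flaw appears when cells are separated from their medium before extraction. An exported metabolite then seems to have been lost, and its diluted signal in the medium may escape peak picking. In that design, the raw medium data must be examined before the decrease is interpreted.

Here, cells and medium were extracted together. A molecule that moved out of a cell would still be in the sample, so export alone cannot lower the measurement. The usual reading holds, and the work can proceed as follows.

1. Inspect the peak integrations and confirm the metabolite's identity against an authentic standard, using mass, retention time and fragmentation.
2. Correct the signals with the internal standards. Check cell number and viability in parallel wells, because fewer living cells could produce less metabolite.
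3. Compare the three groups by ANOVA and Tukey's test. Confirm that the drug differs from both controls and that the analog resembles vehicle. This associates the change with pigmentation, although it does not establish cause.
4. Report a lower total amount in the culture. There is no separate medium fraction to search for the missing material.
5. Supply labeled precursors and follow their incorporation over time, extracting whole wells as before. Label each building block in turn, since a large unlabeled pool can hide one tracer. Follow with an unlabeled chase to estimate how quickly the metabolite is removed.
6. Measure the enzymes that make and consume it, and compare those measurements with the labeling rates.

Slower formation from an equally labeled precursor pool points toward reduced synthesis. Faster loss during the chase, with label appearing in downstream products, points toward increased consumption. The researcher can go ahead with these experiments as she intended.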